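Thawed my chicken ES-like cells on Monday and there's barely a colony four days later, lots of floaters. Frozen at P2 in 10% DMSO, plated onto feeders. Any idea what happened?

Most likely they died during freezing or thawing, which early passage cells tolerate poorly.

1. Freezing or storage is my first suspect. Freeze healthy small clumps at about 1°C per minute, moving them to liquid nitrogen the next day.
2. Thawing may have been harsh. Thaw quickly at 37°C, dilute dropwise, spin at 200 g for five minutes and resuspend gently.
3. Sparse plating or poor feeders can prevent recovery. Use fresh feeders and half the original growth area, and try 10 µM Y-27632 overnight.

Check the next vial with trypan blue. Low viability implicates freezing or thawing, while good viability with no attachment suggests plating conditions. If the feeders are lifting too, check for contamination.

Give this plate another week with gentle half medium changes before rederiving, as survivors can emerge late.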